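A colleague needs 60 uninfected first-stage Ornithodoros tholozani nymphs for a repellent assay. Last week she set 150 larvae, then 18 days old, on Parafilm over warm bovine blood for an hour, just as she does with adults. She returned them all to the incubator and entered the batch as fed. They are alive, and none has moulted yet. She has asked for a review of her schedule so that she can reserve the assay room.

The ticks on that Parafilm were larvae, and nobody checked whether they swelled. At this stage O. tholozani does not readily feed across a membrane, apparently because it is too small to attach. Unfed larvae will not become nymphs, so the reservation should wait.

She should inspect the batch now and immerse the flat larvae in blood overnight, while they are still within 14–32 days of hatching. Each 1.5 mL conical tube takes five larvae and 100 µL of heparinized bovine blood, at most a week old and PCR-negative for Borrelia, and sits in a 35°C bath. Next day, she should remove the blood, give three washes of phosphate-buffered saline and blot the larvae dry. Engorged ones go singly into ventilated tubes, in darkness at 25°C and 80% relative humidity.

A few timed tubes should come first, because the best exposure is unsettled. As a cautious allowance, she can plan on a third to a half becoming nymphs, and book once moults appear. Her assay report should mention the immersion, since its effects on later behaviour are unknown.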